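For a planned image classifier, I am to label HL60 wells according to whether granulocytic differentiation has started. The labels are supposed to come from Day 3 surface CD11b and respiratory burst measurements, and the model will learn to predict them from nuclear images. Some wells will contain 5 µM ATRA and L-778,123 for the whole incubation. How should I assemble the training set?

Continuous L-778,123 leaves ATRA-treated HL60 cells with low surface CD11b, a weak burst and round nuclei even while granulocytic transcription is strongly induced. My labels and images would agree neatly, and the model would learn to say that nothing had started in wells where the program is running.

I need two more kinds of evidence before labeling those wells. One is Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, with untreated, drug-only and ATRA plus vehicle wells for comparison. The other comes from sister wells that have both compounds washed away at 24 hours, read on Day 3 beside a matched ATRA-only pulse.

The washed cells acquire surface markers and a functional burst, yet their nuclei are about as unlobulated as after 72 hours of drug. Lobulation therefore cannot stand in for differentiation in those wells either.

I will store transcription, function and shape as separate fields, since mRNA alone does not prove maturity. Wells exposed to the inhibitor on the first day will stay out of the training set.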